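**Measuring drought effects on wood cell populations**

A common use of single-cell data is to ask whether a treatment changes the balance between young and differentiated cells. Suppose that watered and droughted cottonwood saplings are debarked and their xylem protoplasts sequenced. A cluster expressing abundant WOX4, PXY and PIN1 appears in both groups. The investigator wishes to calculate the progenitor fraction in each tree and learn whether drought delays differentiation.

That fraction depends on which cells are counted. With most initials lost to peeling, this cluster may be ray parenchyma, so an apparent buildup of progenitors could mean more differentiated rays. Hybridizing a few markers can reinforce the error, because rays extend to the cambium. First assign rays, vessels and fibers by transcriptome-wide correlation and shared upregulated genes with microdissected samples of each. Only then locate and count candidate precursors among the other clusters. Laboratories have reached differing results, so check the cluster's identity under both watering regimes.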